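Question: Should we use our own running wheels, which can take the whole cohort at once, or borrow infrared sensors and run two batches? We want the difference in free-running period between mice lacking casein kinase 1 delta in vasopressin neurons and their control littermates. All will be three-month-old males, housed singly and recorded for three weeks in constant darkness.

Best answer: Many people would worry about the oestrous cycle shifting running onsets, but your animals are all male.

A subtler issue is that you're choosing a readout for an altered clock. When a rhythm is barely holding together, different assays can disagree about whether it exists. Mice lacking Bmal1 in these same neurons generally keep a faint rhythm under infrared, but can lose their wheel rhythm after 10–20 days in darkness. That is unexplained and varies between labs, so users of that line need to check it.

The concern, however, starts from a weak rhythm. Your kinase deletion leaves mice robustly rhythmic, and lengthens their period by roughly 0.8 hours with either instrument.

Use your wheels and record everyone together. Estimate each mouse's period with a chi-square periodogram over the same days of darkness, then compare the genotypes in the ordinary way.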